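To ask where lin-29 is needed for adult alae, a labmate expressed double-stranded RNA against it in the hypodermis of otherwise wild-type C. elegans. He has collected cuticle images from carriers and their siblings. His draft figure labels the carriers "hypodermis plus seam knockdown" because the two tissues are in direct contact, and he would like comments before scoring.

A hairpin can strongly silence the hypodermis while leaving a seam reporter visibly undimmed, even in worms with working systemic RNAi. Contact therefore does not justify his label, and normal alae would not exclude a seam requirement. He should drive an intron-spaced hairpin with dpy-7syn1, avoiding the native promoter's weak activity in dividing seam cells, and expect local knockdown. Evidence is thin and reports of spread are mixed, so he should also test a GFP hairpin against reporters in both tissues, imaging carriers at exposures set on non-carriers.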